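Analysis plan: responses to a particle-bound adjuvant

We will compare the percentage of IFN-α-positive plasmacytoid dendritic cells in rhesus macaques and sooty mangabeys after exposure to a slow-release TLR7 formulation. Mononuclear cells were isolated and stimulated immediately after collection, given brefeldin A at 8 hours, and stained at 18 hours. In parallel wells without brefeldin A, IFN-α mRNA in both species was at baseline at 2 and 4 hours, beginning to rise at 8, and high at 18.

Transcription is only beginning at 8 hours in both species, so the block was in place for the main period of production. An 8-hour block undercounts responders when they secrete early and then stop, as mangabey cells do with inactivated SIV, where a 2-hour block is needed. This formulation shows no such early burst.

We will therefore analyze the staining as collected. We will subtract each animal's unstimulated percentage from its stimulated percentage and report the difference between species with a 95% confidence interval, treating each animal as one observation.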